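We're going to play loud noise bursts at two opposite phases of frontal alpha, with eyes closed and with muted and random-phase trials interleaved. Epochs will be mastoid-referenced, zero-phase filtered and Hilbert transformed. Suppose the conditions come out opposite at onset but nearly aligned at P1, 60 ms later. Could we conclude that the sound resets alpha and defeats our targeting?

Your value for one instant would be computed partly from what follows it. Whenever different signals are followed by the same strong event, that sort of calculation can erase their difference early.

Both your conditions contain a large auditory response, which probably leaks backward into the P1 estimate. Zero-phase filtering can leave about 40° of separation where a causal estimate leaves 170°, even with onset phases exactly right. So alignment would establish neither resetting nor failed targeting.

Re-estimate phase with the endpoint-corrected Hilbert transform, ending the raw windows at onset and at P1, and assess your aim at onset. Then add the mean random-phase response to the muted trials and run both pipelines. Nothing has been reset in those trials, so zero-phase convergence there would show that no reset is needed. Report the causal P1 phases, but don't claim that preserved separation proves alpha was undisturbed, because causal filters lag.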